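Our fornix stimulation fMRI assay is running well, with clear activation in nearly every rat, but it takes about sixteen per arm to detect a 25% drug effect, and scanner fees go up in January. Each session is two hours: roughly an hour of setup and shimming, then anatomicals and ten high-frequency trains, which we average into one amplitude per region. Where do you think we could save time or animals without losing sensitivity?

I'd first check your existing data for two response states, since mixing them inflates variance. In perhaps half of sessions, the first hippocampal response stays elevated, probably from afterdischarges. Late responses are then larger too, so dropping the first train won't fix it. Plot trains individually and, if you see two patterns, classify sessions blind to treatment, using that label for every region. Keep all ten trains, average the stable ones (five to ten if a minute apart) and recalculate sample size with treatment, state and their interaction. Report state counts and the pooled result too, since drugs may change afterdischarge probability. Confirm any improvement on another cohort.

For animals, the biggest saving is usually a crossover. With a between-session correlation of 0.6, about nine rats scanned twice would replace 32, but rats can switch state, so reclassify every scan and check that correlation. Counterbalance, leave at least a week and check for kindling. For fast-acting drugs, try within-session baselines with vehicle controls.

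For fees, attack the setup hour. Prepare the next rat on a second cradle, start from saved shims and shorten the anatomicals, keeping time from sedation to stimulation fixed.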